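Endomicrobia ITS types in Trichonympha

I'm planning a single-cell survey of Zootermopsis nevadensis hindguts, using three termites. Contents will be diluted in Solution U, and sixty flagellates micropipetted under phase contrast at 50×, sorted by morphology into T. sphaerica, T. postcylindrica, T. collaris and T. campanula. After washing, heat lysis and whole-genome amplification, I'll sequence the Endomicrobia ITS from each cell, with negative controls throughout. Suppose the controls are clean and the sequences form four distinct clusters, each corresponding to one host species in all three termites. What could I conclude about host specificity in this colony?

The first thing I'd weigh is whether the sequences really belong to the cells you picked. Hindgut fluid contains free bacteria and symbionts released from broken flagellates, and whole-genome amplification can pick up traces of either. However, each Trichonympha carries a large intracellular population that should swamp what survives washing. Carryover from a shared suspension would also tend to put the same types into different hosts. It could hardly produce four host-matched clusters in three separate termites.

Sorting by morphology at 50× is another possible weakness, particularly for the similar T. campanula and T. postcylindrica. Yet mistakes would generally mix the clusters across your categories, so a clean correspondence suggests that the sorting worked. Sequencing host 18S rRNA genes from a few of the amplified samples would secure the species names, but the pattern doesn't depend on it.

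The more relevant limit is that uneven amplification, especially if followed by direct Sanger sequencing, can conceal a minority symbiont within a cell. That could easily hide a type present at a few percent. To create your result from a freely shared population, though, it would have to favour a different type consistently in each host species, which is implausible.

You could therefore conclude that, in this colony, each of the four Trichonympha species carries its own characteristic dominant Endomicrobia ITS lineage, and that the association is consistent across the termites sampled. This is good evidence of host specificity, since the flagellates share a gut and have ample opportunity for exchange. It fits vertical transmission with little successful movement between host species. With about fifteen cells per species, rare exchanges or minor co-residents could still be missed. Extending the claim to the termite species would need other colonies, and demonstrating cospeciation would need a comparison of host and symbiont phylogenies.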